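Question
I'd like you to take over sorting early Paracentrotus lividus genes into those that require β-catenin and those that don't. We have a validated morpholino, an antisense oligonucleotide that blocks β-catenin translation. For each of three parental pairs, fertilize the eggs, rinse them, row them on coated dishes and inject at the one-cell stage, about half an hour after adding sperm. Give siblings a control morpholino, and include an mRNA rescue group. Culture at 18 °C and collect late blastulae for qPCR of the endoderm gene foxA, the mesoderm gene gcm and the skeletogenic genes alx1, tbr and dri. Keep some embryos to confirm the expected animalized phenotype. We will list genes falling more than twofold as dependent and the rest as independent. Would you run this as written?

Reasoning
A gene that falls would be fairly convincing here. The control morpholino and rescue address toxicity and off-target effects, and three parental pairs cover family differences. Late blastula is also a reasonable time, since all five genes should be on. What needs more thought is whether a gene that stays up can be called independent.

A translation blocker works as a loss of function when the relevant protein is made after it arrives. Sea urchin eggs already contain maternal β-catenin protein and message, and translation rises sharply within minutes of fertilization. Injecting at half an hour leaves both the stored protein and that first burst untouched, with further delay while the morpholino spreads and binds.

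Would that remainder affect all five genes equally? Probably not. I know from sea urchin biology that β-catenin enters micromere nuclei around the sixteen-cell stage, only a few hours in, and triggers a circuit that releases alx1 and tbr from repression, with dri downstream. That programme soon sustains itself, whereas endoderm needs β-catenin for longer. So foxA could collapse while the skeletogenic genes persist, and gcm could fall in between because it responds to Delta from the micromere descendants. We would then label the earliest dependent genes independent.

Would the controls catch that? An embryo without a gut can look animalized despite having specified skeletogenic cells. Rescue only speaks to what was lost, and all three families would share the same delay. Validation shows that the morpholino blocks translation, without showing that the protein is gone in time. I think this is a substantial risk, though I can't say how much comes from stored protein and how much from new synthesis.

I would therefore change the protocol before running it. I'd row and inject unfertilized eggs, then fertilize them on the dish. Because that still spares stored protein, I'd give one sibling group mRNA for the cadherin cytoplasmic tail, which sequesters β-catenin whenever it was made. Only genes that hold up under both treatments would go on the independent list, and I expect none of these five will.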